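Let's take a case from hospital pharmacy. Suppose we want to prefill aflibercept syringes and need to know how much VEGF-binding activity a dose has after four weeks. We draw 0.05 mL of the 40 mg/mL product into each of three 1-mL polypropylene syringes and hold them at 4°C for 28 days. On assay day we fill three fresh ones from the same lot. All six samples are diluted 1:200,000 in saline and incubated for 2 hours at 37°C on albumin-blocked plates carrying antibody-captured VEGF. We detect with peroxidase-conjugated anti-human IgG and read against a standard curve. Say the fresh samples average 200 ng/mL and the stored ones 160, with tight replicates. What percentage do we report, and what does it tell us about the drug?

Let's start with what we expect in the well. Diluting 40 mg/mL by 200,000 gives 200 ng/mL, so the fresh samples read at their nominal value. The stored samples correspond to 32 mg/mL, or 1.6 mg of a 2 mg dose.

Could the missing drug simply be stuck to the syringe? We would need to lose 400 µg. A 0.05 mL fill wets roughly one square centimetre, and an adsorbed protein layer holds roughly a microgram or less over that area. Even wetting the whole barrel leaves us far short. Adsorption matters more after dilution in plain saline, but both groups go through that step together, and full recovery from the fresh samples argues against much loss.

Next we ask what the plate measures. A molecule gives signal if it binds VEGF, stays through the washes and carries a recognisable Fc. At 200 ng/mL we have roughly 2 nM aflibercept, around a thousand times or more above its solution dissociation constant. A modest weakening of every molecule's affinity would therefore barely change the signal. Within the working range of the standard curve, we are mainly measuring the concentration of molecules still able to bind and be detected.

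So we report 160/200, or 80% of fresh VEGF-binding activity retained after 28 days at 4°C, assuming the same delivered volume. The likeliest meaning is that about a fifth of the drug is no longer available in a detectable, binding-competent form, perhaps through aggregation, unfolding or cleavage. It does not mean that affinity or clinical effect has fallen by 20%. Size-exclusion chromatography and particle counts would help identify the change, and those results, with sterility data, would be needed before assigning a four-week shelf life.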